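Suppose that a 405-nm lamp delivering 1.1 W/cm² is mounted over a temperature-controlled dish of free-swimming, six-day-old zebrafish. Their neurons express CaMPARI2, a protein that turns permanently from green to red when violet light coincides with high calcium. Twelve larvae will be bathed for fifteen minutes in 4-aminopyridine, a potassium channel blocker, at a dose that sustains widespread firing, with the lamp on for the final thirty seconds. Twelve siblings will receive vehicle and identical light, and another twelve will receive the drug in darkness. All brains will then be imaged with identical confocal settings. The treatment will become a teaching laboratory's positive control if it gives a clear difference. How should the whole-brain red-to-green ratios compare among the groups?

Thirty seconds at 1.1 W/cm² delivers 33 J/cm², which is a substantial photoconversion dose for CaMPARI2. Six-day-old larvae are small and largely transparent, and shallow water absorbs very little at 405 nm. Pigment and changing orientation will shade some neurons, but that should add scatter within groups without erasing a difference between them.

The timing matters because conversion needs calcium and light together. Fifteen minutes allows the drug to enter, and the stated dose sustains widespread firing, so the lamp comes on while many neurons have elevated calcium. Thirty seconds should integrate over repeated bursts. Because the red form is permanent, activity changes during mounting will not erase the record. Calcium can dim the indicator during imaging, but it affects both colours, so the ratio should be much less sensitive than either channel.

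Could the vehicle group convert enough to hide the effect? Those larvae will see the bright violet light, startle and swim, so I expect some red in visual and motor circuits, along with spontaneously active regions. However, CaMPARI2 converts slowly at low calcium, and a whole-brain measurement averages those active cells with many quieter ones. Drug-driven firing recruits more neurons for more of the exposure, raising red while consuming green.

Heating could also stimulate the controls, but the exposure is brief, the surrounding water carries heat away from such small bodies, and the dish is temperature controlled. Both illuminated groups receive the same load anyway. The dark group will show any red background associated with the drug, since calcium alone cannot convert the protein.

I expect the highest red-to-green ratio with drug plus light, a clearly lower ratio with vehicle plus light, and the lowest, near background, with drug in darkness. With twelve larvae per group, I am quite confident that the difference will be clear enough for a teaching positive control, and I would run the experiment as described.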